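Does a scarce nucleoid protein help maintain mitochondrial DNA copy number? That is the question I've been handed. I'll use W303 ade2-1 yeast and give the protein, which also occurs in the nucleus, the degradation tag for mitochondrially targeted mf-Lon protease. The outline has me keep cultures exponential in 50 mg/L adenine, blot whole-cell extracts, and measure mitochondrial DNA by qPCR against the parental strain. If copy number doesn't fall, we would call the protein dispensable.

This strain cannot make adenine, and the outline never lets it run short. In W303 ade2-1, mf-Lon visibly depletes overexpressed, tagged mitochondrial GFP only once adenine is low. If my protein follows suit, I'd be calling it dispensable while it was still there. A scarce target might instead disappear even in high adenine, so I need to find its depletion conditions before any qPCR.

First, I'll replace the coding sequence of PIM1, the native mitochondrial Lon gene, with targeted mf-Lon. In this background, that depletes less efficiently than ADH1-driven expression but preserves normal respiratory growth. Mitochondrial DNA content also rises, which could conceal a fall, so I need a protease-only strain with the target untagged.

Next, I'll grow the tagged strain, with and without mf-Lon, in high adenine. I'll wash and divide each culture between 50 and 2 mg/L adenine, keeping glucose equal, and harvest about four hours later.

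Because the nuclear pool could hide the loss, I'll blot isolated mitochondria. To remove external protein, I'll suspend 300 µg in 40 µL of 0.6 M sorbitol, 20 mM HEPES pH 7.4, and add 5 µL of 0.5 mg/mL proteinase K. After 10 minutes on ice, I'll stop digestion with 5 µL of 100 mM PMSF and wash.

Then I'll read each lane against its matching protease-free sample.

- If neither condition shows loss, I'll run the GFP reporter and confirm genotype, protease expression and tag. Longer induction or more protease comes afterward.
- If both show loss, high adenine gives no undepleted baseline, and my comparisons must be the protease-free and protease-only strains.
- If only low adenine shows loss, I'll grow in 50 mg/L to OD600 1.2–1.5, wash, and resuspend near OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. Controls get the same starvation.

I'll run qPCR on cultures with confirmed depletion and compare them with identically treated controls, including the protease-only strain.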